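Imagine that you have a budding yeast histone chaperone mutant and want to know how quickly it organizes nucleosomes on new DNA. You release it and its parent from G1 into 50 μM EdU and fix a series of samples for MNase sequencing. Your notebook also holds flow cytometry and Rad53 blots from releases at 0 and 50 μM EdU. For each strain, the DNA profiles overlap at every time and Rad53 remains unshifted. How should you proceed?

Labelled DNA tells you about normal maturation only if cells replicate normally while taking up the label. That can fail in one strain and hold in another. In cac1Δ, which lacks CAF-1 function, an EdU dose acceptable to wild type can switch on the checkpoint and cripple S phase. For that comparison, you would grow both strains on heavy isotopes, release them in light medium and isolate the replicated fragments in caesium chloride.

Now look at your notebook. At your working dose, neither strain slows down, and the checkpoint kinase Rad53 shows no activation. You have no sign of that stress, so carry on with EdU. You keep roughly threefold better enrichment, and you can see DNA about three minutes old instead of five.

Digest the chromatin, set aside total DNA, capture the labelled fragments and sequence both. Date each sample by finding how far to one side of isolated origins you must go to include half the reads, then dividing by fork speed, around 1.6 kilobases per minute. Finally, compare the strains' promoter-aligned nucleosome peaks at equal ages.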